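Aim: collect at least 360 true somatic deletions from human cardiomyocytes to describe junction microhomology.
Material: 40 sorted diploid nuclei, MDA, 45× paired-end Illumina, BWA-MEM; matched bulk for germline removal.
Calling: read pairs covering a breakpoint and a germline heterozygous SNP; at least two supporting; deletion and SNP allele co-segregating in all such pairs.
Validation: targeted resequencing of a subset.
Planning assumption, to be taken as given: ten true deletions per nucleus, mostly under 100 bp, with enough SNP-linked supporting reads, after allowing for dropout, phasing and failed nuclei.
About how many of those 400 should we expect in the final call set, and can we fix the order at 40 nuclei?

Getting 360 from 400 allows you to lose only 10%. Dropout, phasing and failed nuclei are already allowed for, and sufficient supporting reads are given, so none of those should be deducted again. But having support satisfies only part of your rule. Each deletion must also have no pair that appears to contradict it.

The caller sees how BWA-MEM aligned a read, and you want that to tell you whether the molecule carried the deletion. Those can differ. A read crossing the junction near its end may be clipped, or aligned without a gap, because a few mismatches cost less than opening one. A read ending within microhomology can match the reference perfectly. If either is counted as lacking the deletion while carrying the linked SNP allele, it vetoes a true call.

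Depth increases the opportunities for this. For illustration, with twenty informative pairs from the deleted haplotype and a 2% chance of misreading each, about 67% of deletions survive, or 270. At 5%, about 145 survive. Keeping 360 requires a rate near 0.5% or lower. Your actual rate is unknown, but longer microhomology creates more ambiguous reads, so the loss could also distort the very distribution you want to describe.

Matched bulk removes germline events, and targeted resequencing tests calls you have made. Neither reveals true deletions that were discarded. I would therefore treat 400 as a ceiling, with a real risk of falling far below 360, and would not fix the order yet.

First, apply the co-segregation rule after realigning reads to both the reference and deletion sequences, treating those that cannot distinguish them as uninformative. Then run simulated deletions with adequate linked support, varied lengths and microhomologies, and MDA-like depth through the whole pipeline from raw reads. If recovery is comfortably above 90% across microhomology lengths, order 40. If it is lower but even, order at least 36 divided by the recovered fraction. If it falls with microhomology, correct the calling before ordering, since more nuclei would preserve that bias.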